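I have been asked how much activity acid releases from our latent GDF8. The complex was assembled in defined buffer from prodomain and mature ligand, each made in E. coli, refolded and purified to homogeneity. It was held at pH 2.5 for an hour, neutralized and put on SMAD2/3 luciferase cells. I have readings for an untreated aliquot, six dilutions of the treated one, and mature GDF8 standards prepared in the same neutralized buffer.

Could acid have switched on anything else here? With partially purified conditioned medium it could, since host proteins, possibly latent TGFβ, come along and can drive the same reporter. I would then count only what GASP1 blocks and check it against a mock purification and TLL2 activation. But this complex came from two pure bacterial products and never met conditioned medium. The standards also share its buffer. I will read the non-saturating wells straight off the curve, multiply by their dilution factors, and report mature GDF8 equivalents beside the untreated value.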